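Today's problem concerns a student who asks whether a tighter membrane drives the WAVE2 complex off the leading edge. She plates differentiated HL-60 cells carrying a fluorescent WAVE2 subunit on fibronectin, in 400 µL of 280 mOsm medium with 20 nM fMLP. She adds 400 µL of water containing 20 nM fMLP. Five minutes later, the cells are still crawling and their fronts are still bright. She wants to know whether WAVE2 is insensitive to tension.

Those bright fronts should make her question the stimulus. Tension does not climb in proportion to dilution, and these cells can absorb a drop to 140 mOsm with their tether force still near 40 pN. Spare membrane or volume regulation might explain this, although the cause is unsettled.

She needs to locate a dose beyond that capacity. The water required is V(C₀/C − 1), where V is her starting volume and C₀ and C are the starting and target osmolarities. Separate dishes receiving 400, 800 and 1,200 µL will reach 140, about 93 and 70 mOsm. Every addition contains 20 nM fMLP. She images first, looking for collapsing fronts.

Now she tests the mechanics by atomic force microscopy, following each cell from before the addition to roughly five minutes after it. She coats a cantilever with concanavalin A, presses at 100 pN for 5–10 seconds, pulls back 10 µm, and waits. The jump at rupture gives the static force F. Multiple jumps indicate multiple tethers, and survival past 15 seconds allows actin to grow inside, so either disqualifies a trace.

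Apparent tension is F²/(8π²B), with bending rigidity B held at 2.7 × 10⁻¹⁹ J. Thus 40 pN corresponds to about 75 µN/m. At 70 mOsm, she should expect something like 55–60 pN, or about twice the tension. Her working dose is the mildest that reproducibly increases a cell's own force.

Only then can she judge WAVE2. It should come off the membrane while Akt S473 phosphorylation rises. To separate tension from other consequences of dilution, she repeats the test with 40% radial stretch, controlled by plating on already stretched substrate. Any mutant needs baseline measurements too, since severe shock can mask starting differences.

Be aware that laboratories disagree about moderate shocks, and the limited evidence cannot exclude a slight or fleeting rise. Run this titration yourselves for your own cells, medium, stimulation and time point.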